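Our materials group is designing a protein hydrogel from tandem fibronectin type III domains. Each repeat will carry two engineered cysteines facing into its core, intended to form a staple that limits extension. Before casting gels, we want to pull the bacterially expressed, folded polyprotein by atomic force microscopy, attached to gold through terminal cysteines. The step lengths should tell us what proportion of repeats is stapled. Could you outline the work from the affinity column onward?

Begin by comparing untreated, peroxide-only and copper-plus-peroxide aliquots, and let the outcome set your bulk preparation. Peroxide is the obvious reagent, yet the buried cysteines of folded titin I65–I70 stay largely reduced after three days in it. Adding copper and warming gives good conversion there. Whether either behavior extends to your domain is not established, so both need checking.

1. Put the affinity-purified protein in buffer with no reductant or chelator, as a routine precaution, and divide it into three.

2. Add nothing to the first tube, 0.3% hydrogen peroxide to the second, and 0.3% hydrogen peroxide with 1 mM CuCl₂ to the third. Incubate overnight at a single temperature. Room temperature is a sensible start if your protein tolerates it.

3. Treat every tube with 20 mM TCEP on ice for the same period, between 30 and 60 minutes, to release the gold-binding cysteines. This may also open some staples.

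4. Pass each sample through size exclusion in the same way. Measure intact mass and look for aggregates, since copper and peroxide together can injure a protein.

5. Work out the expected step lengths from your design. A stapled repeat releases less chain because the loop between its cysteines cannot extend.

6. Pull strongly enough, and for long enough, to unfold unstapled repeats too. The titin constructs need about 170 pN, but set your force using your own reduced protein.

7. Divide the number of short unfolding steps by the total number of unfolding steps, excluding any delayed events from disulfide rearrangement. This ranks the treatments, but it cannot tell you why one does better.

Decide beforehand how much stapling the gel requires. Should both treatments fall short, try a warmer incubation and a gentler TCEP exposure. Should the first or second tube meet your target, scale up without copper. If copper is what gets you there and the protein remains sound, make the gel batch with it.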